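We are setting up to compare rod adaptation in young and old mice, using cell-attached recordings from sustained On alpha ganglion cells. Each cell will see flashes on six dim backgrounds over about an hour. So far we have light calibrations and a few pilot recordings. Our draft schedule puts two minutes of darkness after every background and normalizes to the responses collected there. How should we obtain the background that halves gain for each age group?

A ganglion cell's flash gain in darkness can depend on what light it has already seen. In primate On parasol cells, weak dark responses are suppressed, and exposure appears to ease that suppression without appreciable bleaching. Later dark blocks can then inflate your denominator or conceal deterioration. That evidence is limited and may not transfer to mice, so check both age groups.

Start with fresh tissue and record several flash strengths before any background. Next, find a dim background where doubling a weak flash doubles the response and repeated blocks agree. The primate working value, 0.05 isomerizations per rod per second, is only a starting guess.

Repeat a fixed flash on that background after every test level, excluding stretches where gain shifts persistently beyond trial-to-trial uncertainty. In pilots, also repeat darkness. If dark gain changes while reference gain holds, suspect light history.

Calculate gain as baseline-subtracted response divided by flash strength, and normalize to the reference. Fit G = Gmax/(1 + I/I0) against background I, leaving Gmax free, and compare I0 between ages.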